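When selecting spontaneous suppressors of a deleted assimilation pathway, it is natural to use standard minimal agar and read empty plates as meaning that no bypass is within reach. Yet the substrate concentration can decide the outcome. *Bacillus subtilis* lacking glutamate synthase (*gltAB*) gives no suppressors in eight days when about 10⁷ cells are spread on C-Glc glucose minimal agar with the usual 25 mM ammonium sulphate. Adding urea gives a few, about fivefold more ammonium gives considerably more, and both together give the most.

For this selection, use glucose minimal agar with 134 mM ammonium sulphate and 74 mM urea. Both CGXII and supplemented C-Glc work. Spread about 10⁷ washed cells, incubate at 37°C for eight days, and pick early and late colonies. Mutants that derepress aspartase, mostly by inactivating the repressor AnsR, appear by day three, some also carrying a fumarase (*citG*) mutation. Later colonies can carry an amplification of the aspartase gene *ansB*, so check sequencing depth.

The bypass assimilates ammonium through aspartase. It is less efficient than the native route and needs more ammonium. Why standard plates stay empty, however, isn't established. Extra nitrogen may let the parent grow slightly and produce mutants on the plate, or it may instead help new mutants form colonies. A fully reconstructed *gltAB ansR citG* strain grows in ordinary SM minimal medium, which contains only 15 mM ammonium sulphate, but don't assume that a medium that supports a finished bypass strain will also yield suppressors.

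Mutation rarity still matters. Even with high ammonium and urea, a second copy of *ansR* sharply cuts the yield, and no amount of substrate helps if the cell has no enzyme capable of the reaction. The concentration effect isn't established for other species, substrates or auxotrophies, but raised substrate is the place to start in similar selections.

If you need to know what limits your selection, also plate the parent on standard agar with a growth-limiting trace of the missing nutrient, here glutamate, and restreak any colonies on standard agar without it. Recovering true suppressors this way points to mutation supply as the limit, in which case standard substrate levels can serve.

Treat an empty plate as a result specific to that medium and cell number. Before concluding that a deleted assimilation pathway cannot be bypassed, run the selection with several times the standard substrate concentration.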